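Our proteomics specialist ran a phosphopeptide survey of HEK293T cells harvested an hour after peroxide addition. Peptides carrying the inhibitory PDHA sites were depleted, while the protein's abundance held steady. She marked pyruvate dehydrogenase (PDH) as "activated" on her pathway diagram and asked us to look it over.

Such data arise by enriching and quantifying phosphorylated peptides, usually after a reduction step that erases reversible cysteine oxidation. The survey thus misses oxidation of three cysteines on PDH's DLAT subunit, which can override dephosphorylation. Her enzyme was most likely inhibited. She should remove the label and compare PDH activity per milligram of protein in treated and control mitochondria, prepared with phosphatase inhibitors and without reductants. Oxygen uptake cannot substitute, because glutamine use may raise it. Not every laboratory sees this inhibition, which makes her own check necessary.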